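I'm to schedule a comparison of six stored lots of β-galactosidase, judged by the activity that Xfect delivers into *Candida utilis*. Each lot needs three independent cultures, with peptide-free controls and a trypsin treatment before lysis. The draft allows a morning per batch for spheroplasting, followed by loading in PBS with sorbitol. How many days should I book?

Surface-bound enzyme could flatter a lot, but the trypsin and controls cover that. What sets my calendar is a preparation meant to remove an obstacle, and I've only assumed that it is one. Unneeded preparations consume time and bring variation of their own. If wall digestion and breakage differ between tubes, I could blame a good lot for activity lost from burst cells, then book extra repeats to resolve noise of my own making.

The wall doesn't need to go. Xfect delivers this enzyme, all 465 kDa of it, about equally to intact cells and spheroplasts, by a route no one has identified. Buffer and growth stage are what repay attention: early-log cells in MES should give around two and a half times the standard PBS signal.

I'll book three days, with one culture and all six lots on each. Mornings go to regrowth in YPD, harvesting below OD600 1. Intact cells go into salt-free 10 mM MES, ph 6.0, at 4 × 10⁷ per mL. Then I need 30 minutes to complex 5 µg of each lot, and 60 for loading.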